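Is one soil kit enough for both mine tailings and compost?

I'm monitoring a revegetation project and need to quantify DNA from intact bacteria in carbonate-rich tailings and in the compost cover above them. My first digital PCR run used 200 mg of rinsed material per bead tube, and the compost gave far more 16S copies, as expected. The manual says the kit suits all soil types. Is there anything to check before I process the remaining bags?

Yes, find out whether the tailings belong in the bead tube at all. A permitted load can still lose you more DNA than the bacteria stuck to it contribute, which could exaggerate your difference.

I would try lysing separated cells for the tailings. Wash gently three times with 0.12 M sodium phosphate at pH 8, removing particles at 500×g for 10 minutes. Pool the liquid and harvest cells at 10,000×g for 30 minutes, keeping everything at 4 °C. Compost, like soil and sludge, tends to benefit from having its solids put back, whereas alkaline sediment can then yield next to nothing.

People get mixed results, and tailings may behave differently, so run replicates of both materials. Add identifiable gram-positive and gram-negative cells, roughly 10^7 each, 15 minutes before washing. Compare the harvested cells, the particles and their mixture in the same buffers. For each single-copy spike marker, divide total eluted copies by copies added.

Leave particles out wherever the mixture loses to cells alone. Look at native 16S yields and profiles as well, in case firmly attached residents warrant a separate particle extraction.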